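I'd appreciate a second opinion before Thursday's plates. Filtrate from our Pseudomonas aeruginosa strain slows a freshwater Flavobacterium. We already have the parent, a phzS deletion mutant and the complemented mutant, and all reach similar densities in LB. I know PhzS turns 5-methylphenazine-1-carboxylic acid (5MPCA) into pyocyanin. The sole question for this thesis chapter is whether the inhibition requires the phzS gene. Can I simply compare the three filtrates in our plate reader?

Go ahead with those three filtrates. Grow the strains side by side, harvest at matched density, and filter at 0.22 µm. Test twofold dilutions against equal Flavobacterium inocula, using independent cultures as replicates. Include medium-only wells and match any antibiotic carryover. If deletion weakens inhibition and complementation restores it, phzS contributes. If inhibition is unchanged, the gene is dispensable under your conditions.

I would advise differently if you were treating the mutant filtrate as a dose of 5MPCA. Despite the position of the block, such supernatants can be nearly devoid of the intermediate. The better source then is E. coli expressing phzA-G, phzM and a phzS allele frameshifted at nucleotide 998. It is cultured at 30 °C with plasmid selection, and its filtrate gets 5 mM dithiothreitol for greater activity. Not every group sees the same thing, so test production by LC-MS if you ever take that route.

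Your chapter asks only whether a gene is required. That inference holds whether or not 5MPCA accumulates, so deletion and complementation are the right tools.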